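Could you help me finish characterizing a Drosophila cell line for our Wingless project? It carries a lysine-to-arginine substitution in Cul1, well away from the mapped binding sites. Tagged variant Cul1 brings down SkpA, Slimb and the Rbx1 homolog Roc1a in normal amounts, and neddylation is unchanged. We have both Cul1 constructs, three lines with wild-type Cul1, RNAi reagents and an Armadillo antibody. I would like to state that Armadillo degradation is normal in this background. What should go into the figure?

Most people would show those binding and neddylation blots and declare the allele harmless. However, the scaffold can also influence how well the adaptor captures substrate, so even a conservative variant can assemble perfectly and leave its target undegraded. Steps 2 and 4 matter most for catching this.

1. Compare empty vector, wild-type Cul1 and variant Cul1, matching expression of the two cullins and of Slimb. With S as normalized cytosolic Armadillo, calculate (S_vector − S_variant)/(S_vector − S_wild-type). One means normal activity and zero means none. Titrate to a nonsaturating dose at which wild type clearly lowers Armadillo, or the ratio is meaningless.

2. Precipitate Slimb under all three conditions and quantify Armadillo per recovered Slimb. Add a proteasome inhibitor shortly before harvest and confirm comparable inputs. Otherwise, the extra Armadillo left by a failing ligase could disguise poor binding.

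3. Use your existing blots to locate any defect. Reduced Armadillo recovery would indicate an assembled ligase that captures poorly. If recovery is normal but degradation fails, investigate ubiquitin transfer.

4. In your line and the three controls, without added Wingless, knock down Cul1 and Slimb separately. Also inhibit Shaggy, which phosphorylates the degron. Verify that each treatment worked. Armadillo should accumulate wherever the pathway operates, so a flat response confined to your line suggests that it was already off. In that case, sequence Slimb and the Armadillo degron too.

5. Measure Armadillo half-life, ubiquitination and mRNA to establish that differences reflect turnover. Include degron-mutant Armadillo as a negative control. If you find a defect, see whether restoring wild-type Cul1 repairs it.

The precedent for this behavior is limited and qualitative, and its structural basis is unknown. Your allele may well be fine. Whichever way the tests come out, restrict your statement to Armadillo, since other substrates could behave differently.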